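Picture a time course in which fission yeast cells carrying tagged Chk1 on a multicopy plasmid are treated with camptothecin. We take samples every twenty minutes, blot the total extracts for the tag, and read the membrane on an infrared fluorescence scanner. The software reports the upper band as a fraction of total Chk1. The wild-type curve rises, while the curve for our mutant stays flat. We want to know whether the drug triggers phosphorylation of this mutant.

That flat curve looks persuasive, but all its points share one detection limit. The scanner must distinguish a faint upper band from the edge of a heavy lower one. Multicopy expression already reduces the shifted fraction, and a mutation can sink it into the background. The rising curve tells you only that you can see a wild-type response.

So we change the measurement. Choose a time when wild type responds strongly, and harvest treated and untreated mutant, wild-type, S345A and empty-vector cultures. Lyse them cold with phosphatase inhibitors. Now comes the essential part: immunoprecipitate the tagged protein from about ten milligrams of extract protein, and divide it between two blots. Probe one for phosphorylated serine 345 and the other for the tag.

If an induced phospho-band appears reproducibly, even faintly, the answer is yes. If none appears, you may say "no detectable S345 phosphorylation," provided that recovery is comparable to wild type, wild type responds and the negative controls are blank. The gain in sensitivity has not been measured, but you can estimate yours by diluting treated wild-type extract into S345A extract and running both assays.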